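A vessel marker glows green in zebrafish muscle after one pulse of Etv2, a factor that specifies blood vessel cells. After four pulses, essentially no such cells remain, possibly because sustained exposure kills them or blocks their progress. Intensifying a useful stimulus can thus erase the response it was meant to strengthen.

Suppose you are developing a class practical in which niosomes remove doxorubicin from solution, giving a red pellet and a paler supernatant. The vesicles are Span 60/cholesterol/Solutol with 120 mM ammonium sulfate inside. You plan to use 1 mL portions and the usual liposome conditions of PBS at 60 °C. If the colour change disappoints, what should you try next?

The starting condition is already a vigorous one, so a weak response may lie on the far side of the optimum. Heating further would resemble adding pulses, with the gradient at risk instead of the cells. More colour could stay in solution, and a workable practical might be abandoned.

The embryo still needs one pulse, but these vesicles need no heating. They load better at room temperature, apparently because their gradient lasts longer. Changing from PBS to pH 9 Tris also roughly doubles measured uptake.

1. Exchange fresh vesicles into 0.1 M Tris, pH 9.0.
2. Mix 900 µL with 100 µL of 1 mg/mL doxorubicin.
3. Keep dark at room temperature for about an hour, then pellet at 4 °C.
4. Treat Tris-filled vesicles identically, since some drug is taken up without a gradient.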